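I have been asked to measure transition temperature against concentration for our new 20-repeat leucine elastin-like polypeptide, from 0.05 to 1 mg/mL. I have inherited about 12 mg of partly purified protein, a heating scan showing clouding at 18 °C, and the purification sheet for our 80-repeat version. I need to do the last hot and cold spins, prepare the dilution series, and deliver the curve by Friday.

My curve will mean little unless each sample starts as dissolved chains. The sheet's gentle cold mixing suits the long construct, but this short one may stay aggregated far below 18 °C. I could lose much of it in the cold spin and then run scans on leftover particles.

The risk rises above about 0.4 mg/mL, so I will cycle most of the protein at 0.3 mg/mL and test a small portion at 1 mg/mL for the upper points. I will warm briefly, spin immediately, and move pellets directly to ice. Above all, I will bath sonicate on ice before the cold spin, beginning with 30 minutes and topping up the ice.

Other groups' findings are inconsistent, so I should verify this with my own material. Dynamic light scattering on an unspun aliquot at 5 °C should show sizes under about 10 nm. If contaminants obscure that, I will compare trial-spin fractions on a gel. Anything still insoluble gets more cold buffer and sonication. I will then remeasure concentrations before making the series.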